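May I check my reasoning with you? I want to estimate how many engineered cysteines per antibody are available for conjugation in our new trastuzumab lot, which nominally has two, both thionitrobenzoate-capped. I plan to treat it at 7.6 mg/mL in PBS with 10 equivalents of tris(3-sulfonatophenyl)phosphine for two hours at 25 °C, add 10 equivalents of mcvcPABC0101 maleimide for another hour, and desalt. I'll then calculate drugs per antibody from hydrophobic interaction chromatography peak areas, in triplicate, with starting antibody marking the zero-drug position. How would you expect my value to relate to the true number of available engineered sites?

Let's start with amounts. At 7.6 mg/mL we have about 50 µM antibody, so 100 µM capped cysteine, and 500 µM each of phosphine and maleimide. Thionitrobenzoate is an excellent leaving group, so a fivefold excess of phosphine over caps should uncap essentially all accessible sites in two hours.

Could we also open interchain disulfides and overcount? That would be a real concern with TCEP, but this bulky, anionic triarylphosphine is a much weaker reductant and strongly favours the activated mixed disulfide. Appreciable interchain reduction would also reveal itself as species carrying more than two drugs.

Next, we haven't removed anything before adding maleimide, so could we run out? On paper, eight leftover equivalents of phosphine, two of released thionitrobenzoate and two of protein thiol make twelve competitors for ten maleimides. But the rates matter. Even if thionitrobenzoate takes its full two, accessible cysteines react within seconds to minutes at these concentrations, while the weakly nucleophilic phosphine should add considerably more slowly. It would have to react about as fast as the cysteines to leave many unlabelled, which is unlikely.

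So we should expect your value to track the true number of available engineered sites closely, with any small shortfall coming from incomplete reaction. This hydrophobic payload normally separates the zero-, one- and two-drug species well, so we take the one-drug area plus twice the two-drug area, divided by the total. If both sites are available, we should see a dominant two-drug peak and a value of roughly 1.8 to 2.0.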